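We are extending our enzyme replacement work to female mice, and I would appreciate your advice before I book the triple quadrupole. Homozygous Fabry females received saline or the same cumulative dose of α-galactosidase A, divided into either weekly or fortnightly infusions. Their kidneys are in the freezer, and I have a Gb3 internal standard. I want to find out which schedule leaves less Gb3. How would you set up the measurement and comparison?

Include transitions for non-, mono- and di-hydroxylated Gb3, and calculate three sums per mouse, each corrected for internal standard and protein. In male kidneys, the enzyme leaves both hydroxylated classes largely intact, so a grand total makes different treatments look closer than they are. That is unconfirmed in females, so first check whether yours retain those classes at about saline levels. If so, choose the schedule on the non-hydroxylated sum, using the ratio of geometric means and its confidence interval. Give each hydroxylated class separately as percent of saline, because it still counts as storage.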